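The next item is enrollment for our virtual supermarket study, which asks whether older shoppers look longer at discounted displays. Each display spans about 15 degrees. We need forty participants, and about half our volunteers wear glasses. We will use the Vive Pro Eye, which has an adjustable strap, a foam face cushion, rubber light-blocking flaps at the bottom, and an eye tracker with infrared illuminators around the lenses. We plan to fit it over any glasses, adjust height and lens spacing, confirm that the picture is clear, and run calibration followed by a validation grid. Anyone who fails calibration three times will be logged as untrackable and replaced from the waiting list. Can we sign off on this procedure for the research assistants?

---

Signing off depends on whether three failed calibrations really identify someone who cannot be tracked. If they instead reflect a correctable fitting problem, replacement will waste volunteers and may skew the sample.

Accuracy is a possible concern with older eyes and spectacles, but errors of a degree or two matter little for displays spanning 15 degrees, and the validation grid should expose larger ones. Blur and poor alignment are addressed by adjusting height and lens spacing. Reflections from glasses and drooping eyelids may cause some unavoidable failures, but this headset generally works with glasses, so neither justifies excluding wearers in advance.

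A clear picture, however, shows only that the participant can see through the centre of the lenses. The tracker depends on illuminators around their edges, and the flexible rubber flaps sit close to the lower edges. As the headset is worked over glasses, the frames could catch a flap and fold it inward, covering illuminators or obstructing the tracker's view of the eye. The participant could still report a perfect image. This is an inference from the layout, and its frequency is uncertain, but no listed step would detect it.

Repeating calibration would not help, because a trapped flap would stay trapped through all three attempts. Adjusting height or lens spacing would not reliably free it either. The assistant would naturally blame the glasses and move to the next volunteer. With half the pool wearing glasses, and spectacle use rising with age, the losses could fall disproportionately on the older shoppers of greatest interest. The waiting list would restore the total to forty while concealing that selection. Against this risk, checking takes seconds.

Sign off once the fitting instruction is amended. Assistants should check that the rubber flaps lie flat and outward, clear of the lens rims and not caught on the frames. After any failed calibration, they should remove the headset, free the flaps and refit it, so that only failures with an unobstructed tracker count toward exclusion.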